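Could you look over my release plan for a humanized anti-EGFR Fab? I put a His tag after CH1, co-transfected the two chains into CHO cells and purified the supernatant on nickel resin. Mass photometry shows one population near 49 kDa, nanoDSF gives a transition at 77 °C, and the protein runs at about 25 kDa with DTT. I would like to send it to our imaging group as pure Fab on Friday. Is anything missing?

You still need to establish which chains are paired. Some humanized heavy chains escape retention by the chaperone BiP and leave CHO cells as disulfide-linked homodimers, even when light chain is supplied. A dimer of your tagged Fd (VH-CH1) would bind nickel, weigh about 50 kDa, reduce to 25 kDa and could melt just like Fab. Mass photometry is unlikely to separate the two, and CH1 resin would capture both.

1. Before shipping, obtain a non-reduced intact LC-MS spectrum. Compare it with the calculated Fd–light, Fd–Fd and light–light masses, including tags and modifications and subtracting 2 Da per disulfide.
2. If Fd–Fd appears, resolve the reduced chains and measure their calibrated molar Fd:light ratio, R. Provided only Fab and Fd dimer are present, the dimer fraction is (R−1)/(R+1). Do not expect that fraction to bind EGFR.
3. Remake an affected batch with more light-chain plasmid, trying a fivefold excess, then repeat the mass and binding checks.

Your sequence may well be unaffected, but until pairing is measured, label the tube as consistent with Fab, Fd homodimer or a mixture.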